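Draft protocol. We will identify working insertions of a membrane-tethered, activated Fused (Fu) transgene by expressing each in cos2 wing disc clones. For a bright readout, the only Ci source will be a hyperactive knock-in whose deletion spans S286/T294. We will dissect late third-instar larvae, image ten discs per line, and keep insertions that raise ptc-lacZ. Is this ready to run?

Comments. The protocol combines two signal boosters, an altered protein and the removal of its regulator, and assumes that their benefits add up. But a regulator can also shape how a protein responds to an input, so the pair may behave as neither change does alone.

Here the deletion removes Fu sites from Ci, while the clones remove Cos2. A working kinase may leave the reporter flat or dim it, and you would discard good insertions.

Without Cos2, activated Fu strongly stimulates Ci with intact sites, but fails to stimulate, and often inhibits, variants missing a site cluster. That includes hyperactive deletions that respond well when Cos2 is present. The reason for the inhibition is unknown. Please revise as follows.

1. Use wild-type Ci for the cos2 clones, with matching clones lacking the transgene.
2. Divide clone intensity by anterior-posterior border intensity in wild-type discs from the same experiment.
3. Look for a rise from about half the border level to about the full level.
4. If you must use the deletion, test insertions in smo clones that retain Cos2.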